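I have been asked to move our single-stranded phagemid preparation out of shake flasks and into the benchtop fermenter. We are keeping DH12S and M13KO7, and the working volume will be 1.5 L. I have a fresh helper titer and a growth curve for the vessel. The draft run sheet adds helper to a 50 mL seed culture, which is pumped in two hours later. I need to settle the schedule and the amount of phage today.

That seed step worries me. Yield depends on how many cells I infect at the outset, and expanding them thirtyfold could leave a dense vessel with no product. More phage in the seed won't fix that. I'll inoculate uninfected cells, aerate well, and infect the whole volume near OD600 0.6, adding no medium afterward. At three phage per cell, I need 3 × 0.6 × 8 × 10⁸ × 1,500, or about 2.2 × 10¹² pfu. Not every lab sees this effect, so I'll first compare both schedules in miniature by gel.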